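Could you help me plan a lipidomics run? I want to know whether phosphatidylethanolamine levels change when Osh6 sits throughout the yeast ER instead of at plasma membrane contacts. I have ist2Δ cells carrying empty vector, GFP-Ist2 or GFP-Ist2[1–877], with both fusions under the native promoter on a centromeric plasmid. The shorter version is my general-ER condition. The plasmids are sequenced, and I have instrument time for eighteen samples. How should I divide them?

Ending at residue 877 leaves Ist2's long disordered linker attached at only one end. That protein tends to mislocalize and apparently aggregate, even at this expression level, so its lipid profile could simply reflect lost Ist2 function. Settle this before using your instrument time.

1. Graft the Osh6-binding region, residues 704–761, onto the cytosolic side of a well-behaved ER resident. This design is untested, so pilot several carriers with ER-side spacers of about 23–40 residues.
2. Image the grafts and truncation beside full-length Ist2 and an ER marker. Require an even ER signal with a nuclear ring. Reports differ between labs and aggregation is inferred from microscopy, so check your own cells.
3. Confirm Osh6 recruitment against a binding-site mutant.
4. Assess function with a phosphatidylserine reporter and growth of ist2Δ psd1Δ cells without ethanolamine.

Then run four independent cultures each of empty vector, full-length Ist2, the validated graft and its binding mutant, plus two pooled quality controls. The graft and its mutant give you the comparison that isolates Osh6 recruitment.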